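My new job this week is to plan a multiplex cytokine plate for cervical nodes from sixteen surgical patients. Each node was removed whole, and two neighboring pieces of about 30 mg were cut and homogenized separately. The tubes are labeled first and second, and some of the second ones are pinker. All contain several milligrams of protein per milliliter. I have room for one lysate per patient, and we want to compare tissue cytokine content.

Most people would take the first lysate throughout and load equal total protein, and I see no reason to differ. I would favor a second sample if these were suction-free needle passes, where the first can recover too little fluid to withstand dilution in the flush. Here, both tubes come from substantial pieces of excised tissue and contain ample protein, so their numbers say nothing about recovery. I will use the first lysates, adjust them to one concentration within the kit's range, and include a lysis buffer blank.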